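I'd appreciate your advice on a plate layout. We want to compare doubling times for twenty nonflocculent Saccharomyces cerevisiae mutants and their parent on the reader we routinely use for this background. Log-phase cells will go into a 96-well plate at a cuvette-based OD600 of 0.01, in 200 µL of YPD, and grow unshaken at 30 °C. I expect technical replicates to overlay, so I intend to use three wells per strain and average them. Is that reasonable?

Yes, it is. Replicates in static yeast plates become unreliable when a thin inoculum grows as individual microcolonies, or when a small volume leaves the cells clumped. Your wells start at 0.01 in 200 µL, where S. cerevisiae forms an even lawn and its curves agree closely. On your familiar reader and strain background, there is no reason to add a density trial or a resuspension step.

Twenty-one strains in triplicate take 63 wells, which leaves ample room for medium blanks. Spread each strain's wells across the plate and record OD600 at 30-minute intervals, keeping the shaker off as you intend.

Subtract the blank, then fit the natural logarithm of OD against time over the exponential portion of each curve, using the same OD window for all strains. The doubling time is ln 2 divided by the slope. Average the three wells to get one value per culture, and repeat with independent cultures to estimate biological variation. Go ahead with the layout you have.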